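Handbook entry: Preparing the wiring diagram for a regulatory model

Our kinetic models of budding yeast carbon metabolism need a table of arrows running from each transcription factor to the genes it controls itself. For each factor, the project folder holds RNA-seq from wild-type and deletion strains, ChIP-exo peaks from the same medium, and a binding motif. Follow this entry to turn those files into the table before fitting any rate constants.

Never delete an arrow solely because a peak is absent. ChIP can overlook occupied sites, and the model would then need intermediates that do not exist. Losses can reach about a third, concentrated near start sites. That estimate rests on one yeast factor, so check how many independently established targets your peaks recover.

1. Scan every responsive promoter for motifs, including just downstream of the start site, because searching only under peaks inherits ChIP's omissions.
2. Consult another good ChIP dataset, which may restore many sites. Two negatives still cannot exclude binding.
3. Enter genes with a promoter peak over a motif as likely direct. Discount diffuse gene-body peaks, which often accompany heavy transcription.
4. Enter motif-only genes as "possibly direct, binding unconfirmed," since motifs also arise by chance. Prioritize proximal motifs and known pathways. Only genes with neither feature are likely indirect.
5. Fit with and without the provisional arrows to see which matter. Test those by motif mutation or by UV footprinting, which avoids crosslinking and antibodies but requires adjacent pyrimidines in the motif.
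6. For footprinting, collect deep, replicated pyrimidine dimer maps (CPD-seq) from irradiated cells and irradiated naked DNA, which controls for sequence effects. Normalize by total dipyrimidine reads.
7. At each position around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)]. The floor restrains noisy low counts.
8. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, including both raised and lowered damage, because binding causes both.
9. Train a classifier, such as a random forest, and score all motifs. Count misses and false positives in cross-validation, since ROC area can conceal them.
10. Confirm that footprints disappear in a deletion strain withheld from training. Compare expression dependence among footprint-only, ChIP-only and shared targets, because occupancy does not prove regulation. Weak footprints may still escape detection.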